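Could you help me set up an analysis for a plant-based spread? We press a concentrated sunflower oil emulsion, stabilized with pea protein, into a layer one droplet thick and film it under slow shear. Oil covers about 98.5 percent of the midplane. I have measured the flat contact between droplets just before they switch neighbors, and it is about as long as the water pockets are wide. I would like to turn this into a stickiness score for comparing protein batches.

Most people would take zero length as the non-sticky baseline and credit the remainder to adhesion. However, non-adhesive contacts can also collapse suddenly with about one pocket width still flat, so your observation does not establish stickiness.

Film a non-adhesive control with matching droplet sizes, gap and midplane packing. In both samples, follow many contacts and divide the flat length at the start of rapid collapse by the pocket width. Vary the camera and shear rates, and test adhesion independently before scoring batches. The one-width baseline comes from just one emulsion system, so establish your own.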